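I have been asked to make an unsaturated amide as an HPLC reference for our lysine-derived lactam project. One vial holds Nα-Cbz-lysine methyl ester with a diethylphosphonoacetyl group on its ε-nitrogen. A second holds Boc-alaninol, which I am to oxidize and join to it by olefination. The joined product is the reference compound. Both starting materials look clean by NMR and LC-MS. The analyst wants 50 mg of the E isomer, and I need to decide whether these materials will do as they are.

These partners resemble the two ends of a twelve-membered lactam precursor. When both ends belong to one chain with two secondary amides, closure is often poor. There I would put a 2,4-dimethoxybenzyl (Dmb) group on the lysine ε-nitrogen before phosphonoacetylation. I would keep it off the amide beside the aldehyde, where it can stop cyclization, probably by crowding.

Here, though, the phosphonate and the aldehyde are separate molecules, and the product is an open chain. Nothing has to fold into a ring, so Dmb would only add steps. The materials will do, and I will run an ordinary Horner–Wadsworth–Emmons reaction.

I will oxidize the alcohol with 1.2 equivalents of Dess–Martin periodinane in dichloromethane and wash with thiosulfate and bicarbonate. Because the aldehyde can racemize, it goes straight into the phosphonate, zinc triflate, TMEDA and triethylamine in THF. I need neither high dilution nor slow addition. After chromatography, I will check the mass and look for a vinyl coupling near 15 Hz before handing the sample over.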